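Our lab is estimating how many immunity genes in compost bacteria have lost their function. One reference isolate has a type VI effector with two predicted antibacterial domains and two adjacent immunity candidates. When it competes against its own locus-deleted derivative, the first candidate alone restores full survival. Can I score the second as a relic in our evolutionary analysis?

Most people would first check secretion and then score the gene as nonfunctional. However, kin can resist a delivered, working domain even without immunity, leaving its partner nothing to rescue. How often this happens is unknown, so leave the gene unscored for now. Remove the attacker's antibacterial effectors to eliminate background killing, confirm that it still secretes Hcp, and restore each domain as a secreted truncation. Compete these against a susceptible second species carrying neither, either or both candidates. Specific protection by the second gene would mean that your supposed relic works.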